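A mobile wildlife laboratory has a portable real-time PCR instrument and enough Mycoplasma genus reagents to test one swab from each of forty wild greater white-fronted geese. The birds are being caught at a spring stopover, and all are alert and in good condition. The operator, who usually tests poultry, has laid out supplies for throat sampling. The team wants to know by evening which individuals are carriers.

Question 1. Which sample should the operator collect?

Answer. She should take a cloacal swab, turning it gently against the wall 1–2 cm inside the vent. Throat sampling would overlook the great majority of carriers, whatever instrument she used.

Question 2. Does it matter that these geese are wild and well?

Answer. The choice stands, because cloacal carriage is common without farming or illness.

Question 3. How could she verify the choice?

Answer. Data from live geese are scarce. With permission and extra reagents, she could swab some at both sites and compare cloaca-only with throat-only positives.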